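Dear colleague,

Whenever we assume that a manipulation has reached all its targets, the ones it missed dilute our result. Fly neurons given a death gene are a good example. Almost all vanish by adulthood, yet much of their material persists through development, where it may keep guiding neighbours and mask the effect of removal. Coverage has to be measured when it matters.

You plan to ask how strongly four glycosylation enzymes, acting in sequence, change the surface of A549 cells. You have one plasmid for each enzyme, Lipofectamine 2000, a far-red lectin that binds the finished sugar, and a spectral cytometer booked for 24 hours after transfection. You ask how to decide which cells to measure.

Your result, too, depends on a manipulation being complete. Cells missing one enzyme would keep an unfinished surface, diluting your signal as the lingering neurons may dilute theirs, and you would underrate the pathway. The fly problem calls for an earlier start, but I know of no such cure for yours, whose cause is unknown.

Premixed lipofection puts thousands of copies into a cell, yet expect only about a third of expressers to show all four plasmids. One marker cannot pick them out, and more DNA won't raise their share. Please give each plasmid a separate reporter, clear of your lectin's channel. Unmix using single transfections, set each threshold with the other three plasmids alone, and measure lectin binding in live singlets above all four thresholds.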